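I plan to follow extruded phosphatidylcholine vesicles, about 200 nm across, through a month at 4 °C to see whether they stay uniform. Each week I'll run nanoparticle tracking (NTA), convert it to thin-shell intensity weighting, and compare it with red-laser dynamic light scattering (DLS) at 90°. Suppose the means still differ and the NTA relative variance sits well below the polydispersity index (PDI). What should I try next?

Look first at the calculation between measurement and comparison. Reweighting that discounts both ends of a population can create a disagreement in width, and it cannot recover particles that were never detected. The thin-shell factor probably does this to sizes on either side of 225 nm. It typically leaves relative variance 40% short of PDI without helping the means, so a broadened sample could still look uniform.

Go back to the same tracks and use the unconverted, number-weighted distribution. Obtain it by iterative maximum likelihood, starting flat and stopping once chi-squared moves by less than 1%. Its relative variance should usually fall within 0.05 of PDI, occasionally 0.08. Allow its mean to be up to 20% below the DLS diameter, or 25–40% below as PDI nears 0.3. If larger gaps remain, run monodisperse beads on both instruments and look for aggregates.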